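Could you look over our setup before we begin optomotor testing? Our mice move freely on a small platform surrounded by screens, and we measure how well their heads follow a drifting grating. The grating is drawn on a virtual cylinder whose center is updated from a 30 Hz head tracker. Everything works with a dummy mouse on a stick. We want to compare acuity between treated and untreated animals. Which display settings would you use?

Make the cylinder follow the head slowly, by centering it on the average of the last 20 positions. Keep stripe rotation and scored head angles out of this filter. Quick recentering expands the stripes on one side, which can startle a mouse like a looming object. Its jerk then shifts the cylinder and provokes another jerk. Your dummy cannot reveal this.

That window rests on limited experience, so pilot it with live mice. Log head and center positions, lengthen the window until shifts and jerks stop triggering each other, and use that setting in both groups.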